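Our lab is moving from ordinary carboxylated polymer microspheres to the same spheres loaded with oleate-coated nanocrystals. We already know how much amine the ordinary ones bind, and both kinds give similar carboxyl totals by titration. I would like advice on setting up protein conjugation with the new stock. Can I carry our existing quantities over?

Establish the new stock's capacity first. Despite being hydrophobic, such nanocrystals accumulate on the outside of the sphere, where they appear to tie up carboxyls. Oleate may meanwhile contribute titratable groups, so matching totals can conceal a loss of one-third to two-thirds. That range comes from limited evidence and cannot serve as a correction factor.

Use a reporter that you attach and then release into clear solution. Take replicate 5 mg portions of each stock, plus controls lacking EDC. Give them an hour in pH 5 MES with excess EDC/sulfo-NHS, followed by a night in pH 8 phosphate with the pyridyl disulfide amine N-APPA. Increase its dose until binding levels off. After thorough washing, apply 4 mM TCEP for 45 minutes. Centrifuge, combine the supernatant with two rinses, and record blank-corrected absorbance at 343 nm.

Multiply absorbance by 125 and by the volume in mL, then divide by path length in cm and bead mass in mg to obtain nmol/mg. Protein will reach fewer sites, so finish by testing several protein inputs.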